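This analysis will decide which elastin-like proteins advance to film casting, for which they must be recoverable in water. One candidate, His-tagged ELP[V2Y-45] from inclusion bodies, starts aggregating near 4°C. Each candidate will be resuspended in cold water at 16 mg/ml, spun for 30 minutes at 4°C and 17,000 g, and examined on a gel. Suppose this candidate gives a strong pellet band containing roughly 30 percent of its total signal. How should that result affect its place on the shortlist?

We will not classify that result as insolubility, since most of the protein is still in the supernatant. Its transition spans a temperature range, and the share that pellets grows with spin time, so the band partly reflects our procedure. We will spin a fresh aliquot for 2 minutes at 4°C and 17,000 g in a pre-chilled rotor, which can halve this construct's loss. We will save the pellet and compare volume-matched fractions on a gel, checking purity too, since the effect on it is unknown. If recovery and purity are acceptable, the candidate advances.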